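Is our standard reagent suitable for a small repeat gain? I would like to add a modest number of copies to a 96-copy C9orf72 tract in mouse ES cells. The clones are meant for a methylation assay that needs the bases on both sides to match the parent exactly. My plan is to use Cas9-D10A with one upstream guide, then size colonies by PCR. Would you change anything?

I would keep that plan. The nickase disappoints when people carry it over to a 400-copy FXN repeat or a 60-copy TCF4 repeat in mouse ES cells. It gives no detectable expansions there, and a wild-type Cas9 cut is the way to get them.

Yours is a C9orf72 tract of nearly 100 copies, where nicking upstream does add repeats and preserves the surrounding bases. The gains tend to be modest, which is what you want. Wild-type Cas9 would work against you, because most cut C9orf72 clones pick up small flanking indels, and losses of repeats are at least as common as gains.

Deliver D10A with your guide, pick colonies, and compare each repeat-spanning PCR product with the parent's. Send the larger ones for long reads that cover both flanks, and do not mistake a reaction with no product for a long allele. Labs do not all see the same outcomes, so check your rate on a first plate before picking more. Go ahead with the nickase and use the verified clones for your assay.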